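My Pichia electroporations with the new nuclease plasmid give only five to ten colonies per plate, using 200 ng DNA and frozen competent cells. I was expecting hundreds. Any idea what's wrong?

My first suspect is the frozen cells, especially with only 200 ng of DNA, though cutting by the nuclease can produce the same result.

The quickest test is to electroporate one batch with equal amounts of a trusted replicating plasmid, your new plasmid, a guide-free version if available, and no DNA. The causes I'd consider, in order, are these:

- If the trusted plasmid is also poor, suspect the cells or the pulse. Make fresh cells at an OD600 of about 1 to 1.5, treat for 30 minutes in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris at pH 7.5, then wash three times in ice-cold 1 M sorbitol. Use 1.5 kV in a 2 mm cuvette and expect a time constant near 5 ms.
- If only the guide-bearing plasmid is poor, cutting is probably killing most transformants. Add about 1 µg of repair donor that destroys the target site, or try another guide. This matters most in a ku70 strain or at an essential gene.
- If both nuclease plasmids are poor, check the DNA and the map. Quantify by fluorescence, run a digest, and desalt the prep. A plasmid with a Pichia ARS should go in circular, whereas an integrating one needs linearising and several micrograms. If all that is right, the nuclease may be toxic and need a weaker promoter.
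- If fresh cells don't help and everything is poor, look at recovery and selection. Allow two to three hours at 30 °C in equal parts YPD and 1 M sorbitol, and check the antibiotic concentration. Zeocin is usually used at 100 µg/ml.

For the next attempt, I'd use fresh cells and 1 µg of plasmid, plate the whole recovery, and wait four days.

Meanwhile, restreak your existing colonies on selection and genotype them. If the nuclease is cutting well, those few survivors may already include the edit you want.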